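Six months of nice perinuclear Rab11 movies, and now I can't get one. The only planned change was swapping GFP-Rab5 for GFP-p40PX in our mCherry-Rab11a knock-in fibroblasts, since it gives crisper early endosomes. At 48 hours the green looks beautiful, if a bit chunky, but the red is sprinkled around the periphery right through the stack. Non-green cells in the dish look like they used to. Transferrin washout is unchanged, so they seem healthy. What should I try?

My best bet is that GFP-p40PX is dispersing your Rab11 compartment, so go back to low-level GFP-Rab5. The probe sequesters PI3P, which early endosomes need to supply that compartment, so it can act like a Vps34 inhibitor. Chunky green endosomes are a typical warning, and the normal non-green neighbours largely clear your line, medium and microscope. Unchanged transferrin washout doesn't clear the probe, because transferrin can still leave at the usual rate, apparently straight from early endosomes, and untransfected cells dilute any effect in a bulk assay.

Start with the movies you already have. Plot the perinuclear fraction of red against green intensity for each cell, using matched acquisition settings, and see whether any level matches the non-green neighbours. Dim cells can be affected too. Then load far-red transferrin for 45 minutes and look at where it sits. I'd expect it in the enlarged green endosomes, largely apart from Rab11.

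If you want to keep the probe, try a fifth and a tenth of the DNA, made up with empty vector, and image at 16 to 24 hours, or use a weak or inducible promoter. This may not be enough, so only set an intensity limit for collecting data once both Rab11 and central transferrin match the neighbours'. Include your old GFP-Rab5 condition, GFP alone and, if you can get it, the R57Q mutant of p40PX, which doesn't bind PI3P. Normal Rab11 with the mutant at matched expression would pin it on lipid binding.

The less likely cause is transfection stress, perhaps from endotoxin in the new plasmid prep. Suspect that if the controls disperse too or the green cells look retracted, and make an endotoxin-free prep. A tubulin stain will show whether their microtubules are still intact.

Switching to 2xFYVE risks the same problem. A 5 to 10 minute pulse of far-red EGF gives crisp early endosomes without transfection, though it stimulates signalling. In fixed cells, stain for EEA1, or use purified probe if you need PI3P itself. I wouldn't pool the recent movies with the earlier six months, even where Rab11 looks passable.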